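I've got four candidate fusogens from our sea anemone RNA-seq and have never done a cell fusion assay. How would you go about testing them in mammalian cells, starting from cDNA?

I'd express each candidate in BHK-21 or HEK293T cells and look for multinucleated cells, then confirm any hits with a content mixing assay.

First check that each ORF is complete, including any predicted signal peptide and transmembrane segment. Amplify it from cDNA and sequence it, or preferably order it codon optimised. Clone it alone into a CMV or CAG vector with a Kozak sequence, making untagged and C-terminally HA-tagged versions. Judge fusion from the untagged one, since a tag, or sometimes even a downstream IRES-GFP, can make a weak fusogen look inactive.

- Seed cells on poly-D-lysine in 24-well plates to reach 70 to 80% confluence at transfection, with three wells per construct.
- Transfect about 400 ng of candidate and 100 ng of nuclear GFP plasmid per well. Include empty vector and a positive control such as reovirus p14 or C. elegans EFF-1.
- Look at 24, 48 and 72 hours. Photograph before washing, because large syncytia detach easily.
- Fix in 4% paraformaldehyde for 15 minutes and stain with Hoechst and fluorescent wheat germ agglutinin to show cell boundaries.
- Score five to ten fields per well blind, recording the fraction of green nuclei in cells with three or more nuclei. Repeat on three separate days.

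Failed division also produces multinucleated cells, so confirm hits by mixing two populations carrying complementary halves of split GFP or luciferase. Putting the candidate in one or both populations tells you whether it is needed on both sides. If you have a plate reader and expect weak activity, split luciferase also makes a good first screen.

For negatives, repeat without the GFP plasmid in case it lowers expression, and use the tagged version to check expression by western blot and surface delivery by biotinylation. Anemone proteins may misfold at 37°C, so run a duplicate plate shifted to 28 to 30°C after transfection. Then try a two minute pulse at pH 5 followed by a few hours in normal medium, brief mild trypsin treatment, or all four candidates together. A persistent negative could still mean that mammalian cells lack a necessary receptor or partner.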